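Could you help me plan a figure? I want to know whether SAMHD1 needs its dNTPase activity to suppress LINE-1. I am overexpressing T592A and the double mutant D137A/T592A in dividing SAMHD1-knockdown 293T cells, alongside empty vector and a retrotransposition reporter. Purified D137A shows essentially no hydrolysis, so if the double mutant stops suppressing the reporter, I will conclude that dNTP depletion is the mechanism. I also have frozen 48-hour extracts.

That conclusion requires the double mutant to leave dNTPs untouched, and it may well lower them. D137A damages allosteric activation but leaves the catalytic site intact. When it is overexpressed, expect pools between empty vector and wild type, despite its inactivity as a purified protein.

1. Most importantly, add the catalytic mutant D207N in the T592A background as your null. Include wild type, and match expression by immunoblot.
2. Measure pools across independent transfections. For each dNTP, calculate retained depletion, R = (empty vector − mutant) / (empty vector − wild type), with its uncertainty. Zero means no depletion, and one means wild-type depletion.
3. Confirm that the catalytic null is near zero. Evidence for partial D137A activity is limited and labs disagree, so use your frozen extracts as a pilot and verify the ranking with a second dNTP assay.
4. Score LINE-1 restriction separately, and compare it with R.

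If the double mutant loses restriction while R stays above zero, it has lost restriction while still depleting dNTPs. You could not attribute that result to absent hydrolysis.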